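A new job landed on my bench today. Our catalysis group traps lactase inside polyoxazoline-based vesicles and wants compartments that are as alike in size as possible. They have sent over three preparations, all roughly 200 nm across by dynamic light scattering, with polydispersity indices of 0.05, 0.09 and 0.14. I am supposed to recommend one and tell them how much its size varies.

My first impulse was to label the 0.05 sample narrow and quote √0.05, or 22%. I can't defend that. The index is intensity weighted, so small micelles could go almost unnoticed, while a little aggregated enzyme could push up the value for a good preparation. The true order might be reversed, and no fixed factor would repair the width.

I need to see what is in each tube, so transmission electron microscopy comes first. Then I'll request small-angle X-ray scattering near 1% w/w, down past q ≈ π/R for mid-wall radius R. Provided the vesicles are single-walled and unaggregated, I can fit separate Gaussians for radius and wall thickness, including instrumental blurring. My recommendation will rest on the radius standard deviation as a fraction of the mean. Around 15% would be fairly tight, though that benchmark has little support across different polymers, so I'll compare my fits with the images.

If I can't get X-ray time, I'll size several hundred vesicles per preparation by cryogenic electron microscopy, which avoids drying distortion.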